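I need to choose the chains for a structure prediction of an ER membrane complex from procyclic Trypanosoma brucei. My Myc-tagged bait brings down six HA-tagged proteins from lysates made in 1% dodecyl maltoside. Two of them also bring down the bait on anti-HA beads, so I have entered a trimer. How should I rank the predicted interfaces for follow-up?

Settle the chain list first, because your trimer may omit real subunits. These can co-precipitate in only one direction, so the four failed reverse pull-downs exclude nothing.

1. Solubilize crude membranes mildly enough to give a sharp bait band on native PAGE. Run all six lines and blot for both tags.
2. Include cells lacking each tag. In procyclics, anti-HA alone can give a band near 720 kDa that resembles a shared complex.
3. If a candidate's band is missing, dilute the detergent stepwise to below 0.08%, blotting for bait and candidate. Detergent can strip one subunit while the rest stay assembled. Do this before retagging or demoting anything.
4. Model every protein that reproducibly co-migrates and specifically co-precipitates in either direction. Those that still only co-precipitate count as associated.

Experience varies between labs, so check doubtful chains by knocking down a known subunit and looking for loss of their signal on native and denaturing blots. Then rank the interfaces, since a missing chain can create false contacts.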